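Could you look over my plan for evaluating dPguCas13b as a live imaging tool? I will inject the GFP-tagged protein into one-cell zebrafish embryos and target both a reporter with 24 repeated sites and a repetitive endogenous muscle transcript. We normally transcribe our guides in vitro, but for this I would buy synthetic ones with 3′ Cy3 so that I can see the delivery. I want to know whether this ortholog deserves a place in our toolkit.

A Cas13b guide has its spacer at the 5′ end and its direct repeat at the 3′ end, so your order would put Cy3 on the repeat. With dPspCas13b in zebrafish, that placement abolishes labeling. The dye may disturb a fold that the protein recognizes, but whatever the mechanism, you should not judge dPguCas13b solely on a design that could fail for it too.

Start with the reporter and one spacer. Make your lead candidate a synthetic guide with 5′ Cy3 and a native repeat. Inject it alongside your proposed 3′ Cy3 guide and an unmodified guide, keeping protein and guide doses equal. Compare signal-to-noise in GFP and verify the spots by single-molecule FISH, as Cy3 guides also form nonspecific cytoplasmic spots.

Transcribed guides alone would mislead you as well. dPguCas13b misses a reporter with unmodified transcribed guides yet labels it with spacer-modified synthetic ones.

Reporter success does not ensure endogenous labeling with this protein, so score the two separately. Take the best design from the pilot and screen several spacers against your muscle transcript.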